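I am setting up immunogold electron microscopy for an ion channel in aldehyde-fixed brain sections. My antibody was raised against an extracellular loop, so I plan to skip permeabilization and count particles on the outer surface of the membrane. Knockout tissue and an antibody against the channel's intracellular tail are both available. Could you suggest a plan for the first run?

Establish the labeled side first, because an immunogen can predict it wrongly. The Kv4.2 antibody K57/1 was raised against an extracellular loop, yet specifically labels the cytoplasmic side in fixed rodent brain. One antibody makes a thin precedent, so test yours.

Permeabilize the pilot sections and score both sides of cleanly cross-sectioned membranes. Process the tail antibody and knockout tissue identically, then confirm the compartment with peroxidase. Accept inner labeling if it matches the tail antibody and is absent from the knockout. Let the observed side determine what you count.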